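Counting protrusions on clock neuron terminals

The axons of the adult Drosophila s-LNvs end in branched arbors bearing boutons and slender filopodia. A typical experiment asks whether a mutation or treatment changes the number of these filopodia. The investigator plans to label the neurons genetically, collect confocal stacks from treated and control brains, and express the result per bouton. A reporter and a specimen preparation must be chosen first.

Image the brain unfixed, immediately after dissecting it and mounting it in saline. Use the native fluorescence of a membrane reporter such as CD8::GFP, and hold both reporter and delay constant across groups. Conventional fixation with detergent and antibodies can leave many filopodia invisible on an otherwise convincing arbor. Cytoplasmic reporters can fail to reveal them even in living brains.

Validate the counts by imaging the same terminals three times: alive, after fixation alone, and after detergent and staining. Score them blind, together with unfixed brains left in saline for corresponding periods.

The outcome determines the next step. Where numbers climb in saline, suspect the dissection, and revise handling before proceeding. Where they survive fixation but decline with staining, fixation without detergent is an option. Where they decline at fixation while the controls remain stable, continue with fresh tissue.

Overall arbor shape is best measured separately, in fixed brains with a cytoplasmic reporter. For the filopodia, use fresh brains unless the comparison supports a fixed alternative.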